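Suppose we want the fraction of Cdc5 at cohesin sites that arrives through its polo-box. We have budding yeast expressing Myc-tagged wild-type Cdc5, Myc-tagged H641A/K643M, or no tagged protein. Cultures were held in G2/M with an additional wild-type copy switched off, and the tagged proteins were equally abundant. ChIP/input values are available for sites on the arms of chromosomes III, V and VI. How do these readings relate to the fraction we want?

Equating the mutant's lost signal with the docking fraction would underestimate docking by about two- to threefold. To see why, let B be background, D the signal from docking, and A the signal from other routes. Let f be the fraction of docking that a mutant preserves. Then:

Untagged = B

Wild type = B + D + A

Mutant = B + fD + A

The retained fraction is R = (mutant − untagged)/(wild type − untagged), so:

1 − R = (1 − f) × D/(D + A)

The loss therefore equals the docking fraction only when f is near zero. H641A/K643M removes just the phosphate pincer and fails that condition in cells. It gives R of roughly 0.5–0.7 even though A is very small at these sites.

To bring f near zero, alter the peptide-binding cleft with W517F/V518A/L530A or W517F/H641A/K643M. Repeat the ChIP under the same conditions, recheck protein levels, and recalculate R, expecting almost nothing to remain. These sizes are approximate and come from one kinase and partner, so compare both allele types when studying another pair.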